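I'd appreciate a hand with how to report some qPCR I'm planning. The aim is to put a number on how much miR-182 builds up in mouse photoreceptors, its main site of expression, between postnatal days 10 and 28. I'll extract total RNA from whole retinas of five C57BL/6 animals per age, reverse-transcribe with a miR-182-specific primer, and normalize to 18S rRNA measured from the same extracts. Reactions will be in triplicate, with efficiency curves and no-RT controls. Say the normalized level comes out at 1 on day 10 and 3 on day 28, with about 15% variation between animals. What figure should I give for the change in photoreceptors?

The main thing to weigh is that your 18S comes from every retinal cell, while miR-182 comes mostly from photoreceptors. If their share of retinal RNA grew, the ratio would rise without any increase within them. To explain your result, though, that share would have to triple. Photoreceptors make up roughly three quarters of mouse retinal cells, and essentially all have been born by day 10. Inner segment growth and the last of inner retinal cell death could shift their RNA share, but my rough estimate is by tens of percent at most. That could trim the figure, but would leave most of the rise intact. Expression in inner retinal neurons is too minor to alter that picture.

Ribosome content per cell may also change with maturation, so keep the words "relative to 18S" and avoid implying copies per cell.

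I would report about threefold. With five animals per age and 15% variation, the 95% confidence interval is roughly 2.4 to 3.7, covering sampling error only. You could write: "miR-182 increased approximately threefold relative to 18S rRNA in whole retina between P10 and P28, predominantly reflecting accumulation in photoreceptors." You don't need cell sorting or a correction factor for that statement.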